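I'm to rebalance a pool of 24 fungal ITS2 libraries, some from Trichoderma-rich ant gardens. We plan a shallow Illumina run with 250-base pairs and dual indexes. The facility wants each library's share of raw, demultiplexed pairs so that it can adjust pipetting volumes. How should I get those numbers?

I'll be turning counts into shares, which goes wrong if a quality screen first takes more from some samples than others. Brain imagers face this when deleting corrupted frames leaves results that depend on how many each person lost. With ITS2, Trichoderma reads can decay halfway along and disappear in DADA2's filtering and merging, which is why community profiles need window trimming.

But that loss needs a step that judges the tails, and this job has none. Pairs are assigned by their separate index reads, so one with a ruined tail still counts. I'll take the counts from the ordinary demultiplexing report, divide each by the total assigned, and send those shares.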